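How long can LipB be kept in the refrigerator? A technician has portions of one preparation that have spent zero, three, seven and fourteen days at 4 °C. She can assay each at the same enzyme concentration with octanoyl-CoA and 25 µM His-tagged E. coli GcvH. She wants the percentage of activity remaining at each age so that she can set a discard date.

Remaining activity is a ratio of rates, and each rate requires distinguishing product from substrate. Mass alone suggests that SDS-PAGE cannot do this, because the two differ by just 126 Da. Yet small acidic proteins bind SDS poorly and migrate anomalously. On a 12% SDS gel, octanoyl-GcvH lies clearly beneath apo-GcvH, better separated than on a 12% native gel.

Each turnover therefore moves one molecule from the upper band, of intensity U, to the lower band, of intensity L. If both forms stain equally, the product concentration is P = 25 µM × L/(U + L). The early slope of P against time is the rate v, and the remaining activity is 100 × v(stored)/v(day zero).

To obtain these values, quench closely spaced early aliquots in SDS loading buffer, to 1× final. Confirm that mixed apo protein and product resolve, assign the bands with apo and no-enzyme controls, and exclude LipB. Equal staining is an assumption, so calibrate with known mixtures and check selected points by HPLC. Set the discard date before activity falls below what the work requires.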